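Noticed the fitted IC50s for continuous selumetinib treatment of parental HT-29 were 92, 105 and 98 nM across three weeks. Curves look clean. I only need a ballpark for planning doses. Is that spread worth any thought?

No, that's excellent agreement. Your three values average 98 nM with a coefficient of variation of about 7%, and cell-based IC50s often differ by twofold between runs. Call it 100 nM and go ahead with planning.

For another dose-response curve, a threefold series from about 1 nM to 10 µM will cover it well. For a few fixed doses, 30, 100 and 300 nM should give mild, intermediate and stronger inhibition, with 1 µM a sensible starting point for a near-maximal effect. Read that top dose off your existing curves, since it depends on the slope and plateau, and keep DMSO constant at 0.1% or less.

The estimate applies to the seeding density, serum and exposure time you used, so it's only worth rechecking if you change those substantially.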